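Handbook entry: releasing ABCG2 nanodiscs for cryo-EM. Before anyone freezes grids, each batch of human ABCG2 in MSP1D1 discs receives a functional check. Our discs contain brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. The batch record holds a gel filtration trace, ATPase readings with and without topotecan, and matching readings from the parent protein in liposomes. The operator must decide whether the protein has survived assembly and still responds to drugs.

These readings arise from a mixture of empty and loaded transporters: v = (1 − f) × v_empty + f × v_loaded, with f the drug-bound fraction. Topotecan-loaded ABCG2 outruns the empty protein in liposomes but lags behind it in discs, where basal turnover is faster. Slower closure around the bulky drug is the likely explanation, although this is inferred from structures.

1. Assay vehicle, 50 µM topotecan, 50 µM estrone-3-sulfate and a Ko143 control at 37 °C with 2 mM ATP and 10 mM MgCl₂. Use one preparation so that the rates are comparable.
2. Look for stimulation by estrone-3-sulfate and suppression by Ko143, because healthy discs can move either way from their high baseline.
3. Accept a decrease with topotecan. Demanding the stimulation seen in liposomes would discard good batches.
4. Record absolute rates, since slowed discs may still outpace stimulated liposomes.
5. Set acceptance ranges from titrations on independent assemblies, and recheck after recipe changes, because lipids may contribute alongside the scaffold.
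6. Settle transport questions by vesicle uptake, because hydrolysis does not measure flux.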